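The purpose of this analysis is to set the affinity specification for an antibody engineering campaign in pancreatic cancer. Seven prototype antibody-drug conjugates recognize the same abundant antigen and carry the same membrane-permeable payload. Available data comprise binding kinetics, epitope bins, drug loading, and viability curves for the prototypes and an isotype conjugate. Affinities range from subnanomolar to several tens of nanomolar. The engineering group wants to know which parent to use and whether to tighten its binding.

The specification will rest on low-dose xenograft performance. Basing it on culture potency, or even on a pass/fail comparison with isotype, could send engineering in the wrong direction, because a moderate, fast-dissociating binder can appear unselective in culture and perform best in vivo.

1. Eligibility will require internalization, acceptable conjugate quality, and specific cell binding after conjugation, assessed at concentrations well above Kd.

2. Viability data, including isotype and antigen-negative controls, will describe payload sensitivity and background killing. For each prototype we will report C/(C + Kd), where C is the isotype IC50. This approximates occupancy, without avidity, when nonspecific killing sets in. A Kd twenty times C gives about 5%, making a negative result uninformative. Any reduction in candidate numbers will preserve the range of affinities and epitopes.

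3. Eligible prototypes will enter xenografts at equimolar doses and matched loading. An isotype conjugate will test target dependence.

4. Doses will descend about threefold until prototypes separate, because high doses can suppress tumors regardless of affinity. The primary endpoint will be tumor control through six to seven weeks, which captures regrowth.

5. Human IgG staining at 24–72 hours will test whether tight binders remain near vessels. Circulating antibody will be measured for at least three weeks to detect faster target-mediated clearance, which the first week can miss.

6. The parent will be chosen for durable low-dose control and tolerability. Tighter binding will be requested only if these outcomes support it.

Evidence for a moderate-affinity advantage is limited, and its size depends on the payload. Because our prototypes differ in epitope as well as affinity, any specification will remain provisional until checked with affinity variants of one parent. If the antibodies do not bind mouse antigen, the model will also miss target-mediated uptake and toxicity in normal tissue.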